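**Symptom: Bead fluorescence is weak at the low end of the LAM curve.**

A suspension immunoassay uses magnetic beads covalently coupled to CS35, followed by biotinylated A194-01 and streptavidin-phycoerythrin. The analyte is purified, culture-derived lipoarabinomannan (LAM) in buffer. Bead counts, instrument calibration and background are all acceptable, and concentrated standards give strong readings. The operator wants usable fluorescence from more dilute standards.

**Likely cause:** Both antibodies bind arabinan termini, and nothing in this format relies on LAM's lipid anchor. Many native termini bear succinate esters that probably block recognition. Raising the detector gain cannot expose these sites, whereas mild base removes the esters and preserves the glycan.

**Remedy:**

1. Combine equal volumes of LAM and 0.5 N NaOH, and begin with two hours at 37 °C.
2. Add equimolar acid and desalt before the antigen meets the beads.
3. Prepare a parallel control using premixed acid and base.
4. Adjust both to the same recovered carbohydrate concentration.
5. Run twofold dilutions on the beads, continuing four steps lower for treated LAM, and divide control EC50 by treated EC50.

**What to expect:** In a plate sandwich, this pair saturates with up to about tenfold less antigen after treatment. The same chemistry should apply on beads, but the gain there is unverified, so rely on your own ratio.

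**Caution:** Do not assess treated LAM by adsorbing it to plastic. Losing its fatty acids probably weakens coating, making good antigen look spoiled.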